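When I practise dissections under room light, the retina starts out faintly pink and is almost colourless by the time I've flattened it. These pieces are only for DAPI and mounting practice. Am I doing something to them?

You're just bleaching the rhodopsin, which is normal and does no harm for DAPI or mounting practice. The pink is the visual pigment in the rod outer segments. When it absorbs light, its chromophore changes shape and eventually separates from the opsin, so the retina fades through a pale yellow to almost colourless. Under room light and a dissecting lamp, that takes seconds to minutes, about as long as flattening does. The nuclei and layers are unaffected, so carry on with as much light as you need to see well.

To judge your handling, look at clarity and shape. A well-dissected fresh retina is translucent, holds together and lies flat after four relief cuts. Damage shows up as tears, creases or cloudy white patches where the forceps have been. Keep it wet, hold it only at the edge, and move it with a brush or a wide-bore pipette. It will turn evenly more opaque in fixative, which is also normal.

Once the colour has gone, a dark background makes the tissue easier to see. Use the curl for orientation, since the retina cups towards the ganglion cell side. Your DAPI will confirm it: with that side up, you first meet a single layer of loosely spaced nuclei, while the small, tightly packed photoreceptor nuclei lie deepest. A thin spacer under the coverslip keeps those layers from being squashed.

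Bleaching will matter if you move on to recording light responses, because rods regenerate very little pigment once separated from the pigment epithelium. For those experiments, dark-adapt the animal for at least a couple of hours, or overnight, and dissect in oxygenated Ames under infrared or very dim red light. It's worth doing a few practice pieces that way beforehand, as working through infrared viewers takes some getting used to.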